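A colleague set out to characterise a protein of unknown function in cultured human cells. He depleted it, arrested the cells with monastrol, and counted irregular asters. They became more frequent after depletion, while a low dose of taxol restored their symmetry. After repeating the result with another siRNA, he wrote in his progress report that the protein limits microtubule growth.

The report goes beyond the data, which show only a role in spindle microtubule dynamics. Cells missing a protein that drives assembly can behave identically, and neither taxol nor further siRNAs would expose the difference.

He should follow spindle recovery after cold treatment, starting at time zero, and test whether the purified protein increases or decreases tubulin polymerisation and cold survival. Where both approaches agree, their answer should replace his inference from the asters. The counterevidence is limited and other groups' results vary, so he needs these checks before accepting either role.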